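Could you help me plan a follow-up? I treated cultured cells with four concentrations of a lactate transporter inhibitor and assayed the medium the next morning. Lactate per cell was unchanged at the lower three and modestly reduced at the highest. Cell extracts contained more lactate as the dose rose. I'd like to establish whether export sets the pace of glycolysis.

People usually plot output against dose, but dose does not tell you how much transport remains. Accumulating lactate can restore efflux through fewer transporters, while a drop of just 0.1 in intracellular pH (pHi) can cost roughly a fifth of glycolytic flux. Your extracts cannot separate these effects.

Start by measuring pHi at every dose with calibrated cSNARF1, and favour doses that leave it alone.

Next, measure permeability, P. With drug present throughout, load cells with 30 mM lactate for five minutes and remove it rapidly. Multiply the initial rate of pHi rise by intrinsic buffering capacity, obtained by stepwise ammonium removal. Divide by [H⁺]in[lactate]in, taking internal lactate as 30 mM × 10^(pHi − loading pH).

Finally, follow output for about 16 hours in matched, strongly buffered cultures, and plot the settled slopes against P. A flat relationship indicates compensation. A proportional decline at constant pHi supports export limitation. If pHi falls, see whether drug-free acidification reproduces the loss.

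Laboratories disagree about how fully cells compensate, so also test how yours tolerate added L-lactate.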